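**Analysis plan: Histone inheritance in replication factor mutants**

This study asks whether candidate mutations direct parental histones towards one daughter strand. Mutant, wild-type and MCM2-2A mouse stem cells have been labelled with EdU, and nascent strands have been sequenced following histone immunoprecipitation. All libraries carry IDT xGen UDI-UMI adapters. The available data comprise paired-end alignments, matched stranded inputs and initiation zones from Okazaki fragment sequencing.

**Score definition.** We will define partition as **(R − F)/(R + F)**, where F and R denote signal with read 1 on the forward and reverse strands. These adapters reportedly cause SCAR-seq to read the nascent strand's complement, so the conventional score would reverse every strand assignment. We will inspect the pipeline to ensure that the correction occurs exactly once.

**Acceptance criterion.** Because the inversion is documented only in a methods note, without a mechanism, no candidate will be interpreted until identically processed MCM2-2A H4K20me2 shows its established strong leading bias. Replicate concordance will not count as evidence of orientation.

**Processing.** Stranded counts per million in 1 kb windows will be averaged over 30 windows on either side. We will subtract input, set negatives to zero, exclude windows with both strands under 0.3, and average partition around initiation zones.

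**Inference.** A negative left flank with a positive right flank will indicate leading bias. Any claim of restored recycling will require spike-in-normalised ChOR-seq, since histone loss can also reduce asymmetry.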